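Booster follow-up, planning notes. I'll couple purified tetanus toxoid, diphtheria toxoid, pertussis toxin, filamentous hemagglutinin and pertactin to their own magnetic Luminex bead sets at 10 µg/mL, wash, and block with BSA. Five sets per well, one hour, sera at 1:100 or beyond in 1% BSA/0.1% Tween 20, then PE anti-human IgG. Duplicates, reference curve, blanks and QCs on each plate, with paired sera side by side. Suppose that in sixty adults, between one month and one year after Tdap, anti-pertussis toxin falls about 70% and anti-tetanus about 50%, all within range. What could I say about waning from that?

My first question is whether five bead sets in one well could take antibody from each other. They would need to bind the same antibodies and remove a substantial share of them. These are distinct purified proteins, recognized by largely separate antibody populations, so whatever a tetanus bead captures costs a pertussis toxin bead essentially nothing. Could a steady cross-reactive signal disguise a true 70% tetanus fall as 50%? It would have to supply nearly 30% of the one-month reading, which is implausible against a freshly boosted tetanus response.

Next I wonder whether anything saturates or runs out. Assuming 50 µL at 1:100, a well holds roughly 5 µg of total IgG, including perhaps a few to a few tens of nanograms against each antigen. A few thousand beads can bind something of the order of a nanogram, so strong sera could approach saturation at that dilution, flattening the peak and understating the fall. But further dilutions are allowed and all the readings are within range, where the reference curve accounts for the curvature. After washing, a typical hundred nanograms or more of conjugate comfortably exceeds the captured IgG. The hour needn't achieve full equilibrium either, since standards and paired sera share the same incubation.

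I would read this as real waning. Between one month and one year, anti-pertussis toxin IgG fell to about 30% of its starting level and anti-tetanus IgG to about 50%, so the former declined proportionally faster. That is about 1.7 halvings against one over eleven months. I wouldn't extrapolate those rates, because the decline after a booster is steep at first and then slows. Nor would I translate them into percentage losses of protection, since tetanus levels probably remain well above the protective threshold and pertussis has no agreed one.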